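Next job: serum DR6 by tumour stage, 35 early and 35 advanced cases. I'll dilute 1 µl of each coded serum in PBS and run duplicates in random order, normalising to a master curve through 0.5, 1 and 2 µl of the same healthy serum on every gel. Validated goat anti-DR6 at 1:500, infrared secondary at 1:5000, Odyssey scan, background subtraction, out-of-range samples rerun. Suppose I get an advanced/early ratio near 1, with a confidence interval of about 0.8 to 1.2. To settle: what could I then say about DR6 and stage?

The comparison depends on whether measurement errors fall equally on the two stages. Transfer and staining vary between gels, but each gel carries the same reference serum, and coded duplicates are run in random order. Gel-wide differences therefore largely cancel, while the remaining lane variation adds scatter that is already reflected in the interval of 0.8 to 1.2. Severe inconsistency would have produced a wider interval.

The calibration differs from the samples in one respect: its total protein changes along with DR6, whereas every patient lane holds 1 µl of serum, roughly 70 µg of protein. Crowding or limited membrane binding could depress the 2 µl standard and flatten the curve. However, reading equally loaded samples against a flattened curve would tend to exaggerate their differences, so it is a poor explanation for a ratio near 1. Both stages carry broadly similar protein loads, and the wide range of infrared detection, together with rerunning out-of-range samples, makes a shared signal ceiling unlikely.

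An additive signal, such as secondary antibody binding to comigrating human immunoglobulin, would not cancel and would pull the ratio towards 1. It would have to be large, though. For a true 1.5-fold increase to appear as even 1.2, about 60% of the early-stage band would have to be something other than DR6. With a validated antibody and a size-resolved, background-subtracted band, nothing here suggests contamination on that scale.

The result would support the conclusion that serum DR6 does not differ substantially between early and advanced cases in this population, with the data compatible with advanced-stage levels about 20% lower to 20% higher. Smaller differences remain possible, but serum DR6 is unlikely to be a useful discriminator of stage. Whether it differs between patients and healthy people, or changes within tumour tissue, is a separate question, since the single healthy serum serves only as a calibrator.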